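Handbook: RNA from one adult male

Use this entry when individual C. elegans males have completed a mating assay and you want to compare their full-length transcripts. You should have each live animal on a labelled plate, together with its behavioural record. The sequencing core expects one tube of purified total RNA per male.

1. Skip detergent and proteinase K digestion, even before shearing, because it can degrade RNA without reducing yield.
2. Put the intact worm in 350 µL of RLT with 1% beta-mercaptoethanol to inactivate released nucleases.
3. Mill immediately with a 5 mm steel bead, twice for 2 minutes at 20–30 Hz. Rapid breakage preserves RNA without sacrificing recovery.
4. Spin out debris, add one volume of 70% ethanol for binding, and column-purify.
5. Verify these provisional settings beforehand by capillary electrophoresis of pooled males' RNA, because individuals give too little.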